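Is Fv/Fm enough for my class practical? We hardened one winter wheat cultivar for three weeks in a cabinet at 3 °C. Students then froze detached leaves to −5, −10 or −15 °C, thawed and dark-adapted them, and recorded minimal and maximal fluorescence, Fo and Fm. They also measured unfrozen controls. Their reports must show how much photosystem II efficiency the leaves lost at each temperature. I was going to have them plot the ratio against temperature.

Yes, use that plot. Cabinet hardening becomes a problem when leaf fluorescence is used to rank wheat varieties for winter survival, a prediction that works better with late-winter leaves exposed to weeks of outdoor frost. Your students are describing injury in the very leaves they measured, so no such prediction is involved.

Have them calculate Fv/Fm = (Fm − Fo)/Fm for each leaf and plot the mean and spread at each temperature beside the controls. The drop from the control mean is the loss of maximum photosystem II efficiency.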